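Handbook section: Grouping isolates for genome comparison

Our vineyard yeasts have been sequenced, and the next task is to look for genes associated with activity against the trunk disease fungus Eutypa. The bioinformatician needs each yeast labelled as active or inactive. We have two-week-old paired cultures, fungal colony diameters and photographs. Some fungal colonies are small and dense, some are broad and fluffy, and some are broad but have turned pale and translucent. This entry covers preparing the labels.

The broad, translucent colonies may have lysed after expanding. Labelling by diameter would put their yeasts in the inactive group and obscure any genes associated with killing. Appearance is only a hint, so test survival first.

1. Transfer equal, consistently positioned fungal plugs from all plates, including controls, to fresh agar. Avoid the yeast and flag any carryover, which can keep living mycelium from growing.
2. When control plugs have grown well, compute vitality as 100 × treated outgrowth/control outgrowth, without the plug. Values near zero suggest killing, and values near 100 show recovery.
3. Compute inhibition separately as 100 × (C − T)/C, from diameters alone (C) and paired (T) taken before controls reach the edge. Compare it with a non-antagonistic yeast, because any neighbour can cost the fungus some growth.
4. Cover two or more Eutypa strains with at least three plates each, since a yeast may kill only one strain.
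5. Label each yeast as an apparent killer, a reversible inhibitor or inactive for each strain. Supply both scores too, because no cutoffs are validated, and check whether gene associations survive moving them.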